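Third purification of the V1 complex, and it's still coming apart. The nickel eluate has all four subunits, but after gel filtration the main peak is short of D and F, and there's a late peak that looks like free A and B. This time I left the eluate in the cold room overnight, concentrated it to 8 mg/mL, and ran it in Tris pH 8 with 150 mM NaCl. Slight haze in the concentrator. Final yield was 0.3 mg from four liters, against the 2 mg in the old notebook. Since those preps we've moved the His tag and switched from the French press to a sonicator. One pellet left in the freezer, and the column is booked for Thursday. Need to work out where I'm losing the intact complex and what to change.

My best bet is that the moved tag weakens assembly or captures unassembled subunits, with sonication heat and the overnight hold in imidazole adding losses. Four bands in the eluate don't prove an intact complex, and the haze suggests aggregation too.

Before Thursday, I'll run saved fractions and the haze on SDS-PAGE, then compare press and sonicator on small pieces of pellet. Native PAGE of those eluates, fresh, held overnight and concentrated, should locate the loss. If both are already dissociated when fresh, I'll return to the old construct.

For the rest, I'll use the press (or short pulses on ice), desalt promptly into the old buffer with 10% glycerol, stay below about 3 mg/mL, spin and load the same day, splitting injections if necessary. I'll avoid MgATP, which can promote cold dissociation.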